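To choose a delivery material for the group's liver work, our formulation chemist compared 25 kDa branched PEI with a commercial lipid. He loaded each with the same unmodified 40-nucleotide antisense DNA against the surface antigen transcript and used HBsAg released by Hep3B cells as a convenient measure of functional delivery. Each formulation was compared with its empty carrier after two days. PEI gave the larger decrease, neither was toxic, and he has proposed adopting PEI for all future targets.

The recommendation is premature, because this readout can reward PEI for something other than antisense delivery. Once loaded with DNA of 30-40 nucleotides, branched PEI can cut HBsAg output by around 50-60% with no sequence match and no toxicity. Empty polymer does not do this, and other carriers can deliver the same DNA without doing it. Adding free DNA or a PEI-plasmid group would leave the problem hidden. He should redo the comparison as follows.

1. Give each material its own loaded negative control. This is the essential change. Use a non-targeting 40-mer with the same backbone and strandedness, at the same dose and carrier-to-DNA mass ratio as the active formulation. Keep untreated wells too.

2. Run active and negative formulations across the same doses. At this length, PEI-associated suppression may barely change with dose, so a low dose offers no guarantee.

3. Verify with fluorescent DNA that both materials enter the cells.

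4. For each material and dose, compute specific knockdown as 1 − (active signal/negative signal). Suppose PEI left 36% of untreated HBsAg with antisense and 45% with control, while lipid left 60% and 100%. PEI would achieve 20% and lipid 40%, reversing the apparent ranking. Show the underlying percentages, since the formula assumes that the effects multiply.

5. Quantify the target RNA against each loaded control. Productive delivery of an RNA-degrading oligo should lower it. In a model that makes HBeAg, measure that too, but do not treat a steady value as proof of specificity or normalize to it before showing that it is stable.

6. Favor the material that gives specific knockdown while its loaded control stays close to untreated cells.

The evidence behind this concern is narrow and the mechanism is unproven. Step 1 will show whether it applies to Hep3B, and it should be repeated for linear PEI, siRNA or modified backbones, where the behavior is unknown.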